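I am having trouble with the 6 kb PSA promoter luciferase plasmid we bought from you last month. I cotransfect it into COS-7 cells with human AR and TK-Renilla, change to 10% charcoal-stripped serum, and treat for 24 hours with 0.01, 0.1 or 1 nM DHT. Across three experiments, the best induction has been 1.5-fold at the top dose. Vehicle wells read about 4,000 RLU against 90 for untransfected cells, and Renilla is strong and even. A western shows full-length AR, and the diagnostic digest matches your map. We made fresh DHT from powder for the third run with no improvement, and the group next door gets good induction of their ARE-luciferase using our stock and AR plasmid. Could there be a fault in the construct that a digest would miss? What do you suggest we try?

A digest can miss point mutations and small deletions, but I would first suspect that your DHT doses are too low. In COS-7, the PSA promoter can be almost silent at 1 nM yet strongly induced at 10 nM, because the dose needed depends on the promoter as well as on receptor affinity. Synthetic ARE reporters can respond well at 1 nM, so your neighbours' result clears the DHT and AR plasmid without showing that these doses suit PSA.

That threshold may not hold in every lab, so check it by running our plasmid beside their ARE reporter in your cells with vehicle and 1, 3, 10, 30 and 100 nM DHT. Include 1 nM R1881 if available, since it resists metabolism and cells can deplete DHT over 24 hours. If higher doses or R1881 rescue induction, hormone exposure was limiting and you can carry on in COS-7. If both reporters stay weak, try their stripped serum, as residual androgen raises the baseline, and titrate AR from 5 to 50 ng per well in 24-well plates.

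If only the ARE reporter responds even at high doses, test ours in LNCaP cells, using their endogenous AR. Give them 48 hours in stripped serum, then 10 nM DHT for 24 hours, which should produce clear induction. If you must work at 1 nM or below in COS-7, a tandem ARE reporter is the better choice.

Should our plasmid fail in LNCaP too, get whole-plasmid sequencing and send us the result and lot number so we can look into a replacement.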